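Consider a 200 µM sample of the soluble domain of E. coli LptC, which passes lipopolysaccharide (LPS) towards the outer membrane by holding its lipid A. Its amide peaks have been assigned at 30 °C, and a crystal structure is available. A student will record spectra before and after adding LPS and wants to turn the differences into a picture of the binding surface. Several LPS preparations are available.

Use smooth LPS first, and raise its concentration gradually while watching intensities. Both choices follow from how the signal arises.

In fast exchange, a peak sits at the population-weighted average of its free and bound positions. For simple binding, the bound fraction is [L]/(Kd + [L]), so Δδ = Δδmax × [L]/(Kd + [L]). Here [L] counts only free, accessible ligand. Poorly soluble rough LPS can leave [L] far below Kd, even in detergent, making Δδ nearly zero despite many nominal equivalents. The O-antigen of smooth LPS improves dispersal, so it helps without contacting the protein.

Smooth LPS still aggregates, however, and slow tumbling broadens peaks. This probably explains why some proteins lose whole domains from their spectra at 0.2–0.5 mg/mL. The procedure must allow for both effects.

1. Obtain smooth LPS cleared of protein, nucleic acid and capsular polysaccharide. Match both components in detergent-free buffer, such as 50 mM phosphate, pH 8, with 150 mM NaCl.
2. Record a reference, considering deuteration, TROSY and methyl labels if the protein oligomerises.
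3. Add 0.1 mg/mL LPS and divide each intensity by its reference value. While these ratios hold, step up to 0.8 mg/mL, or towards 2 mg/mL for weak shifts. Widespread loss implicates only a domain.
4. Calculate √(ΔδH² + (0.14ΔδN)²) and flag values exceeding twice the standard deviation, possibly just 0.02 ppm. List vanished peaks separately.
5. Check that flagged residues cluster on the complete oligomer. If possible, add unlabelled protein to carbon-13 LPS, where a new upfield acyl methyl signal with unchanged O-antigen signals supports lipid A binding.

Because [L] remains unknown and saturation is unlikely, total LPS cannot yield a Kd. The result is a region rather than a pose. Experience covers only one transport system and one laboratory-purified serotype, so pilot your own preparation.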